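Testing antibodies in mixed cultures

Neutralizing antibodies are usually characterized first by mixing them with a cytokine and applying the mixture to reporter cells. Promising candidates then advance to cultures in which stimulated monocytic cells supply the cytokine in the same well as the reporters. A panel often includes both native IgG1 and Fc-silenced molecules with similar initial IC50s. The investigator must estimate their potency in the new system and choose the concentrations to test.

As a working rule, carry the premixed IC50 forward unchanged for native IgG1, and multiply it by about ten, within a range of 5-20, for a silenced molecule.

The likely reason is that a continuous, nearby supply of cytokine is harder to intercept, even when bulk concentrations match. Native IgG1 offsets this by binding CD64 and capturing cytokine where it emerges. Treating that capture as a gain over baseline makes both predictions too low. Tight binders may have little room to gain anyway, since occupying half the cytokine takes bivalent IgG at a quarter or more of its molar concentration.

Begin twelve threefold dilutions about 100-fold above the largest predicted IC50. Add antibody with the stimulus, read when the uninhibited signal peaks, and fit four-parameter curves. Report each shift from baseline alongside the ratio between formats.

The rule derives from one cytokine and one producer line, so test it with Fc swaps and CD64 blockade. The advantage requires Fc receptors on producers, may diminish in human serum, and has no proven clinical benefit.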